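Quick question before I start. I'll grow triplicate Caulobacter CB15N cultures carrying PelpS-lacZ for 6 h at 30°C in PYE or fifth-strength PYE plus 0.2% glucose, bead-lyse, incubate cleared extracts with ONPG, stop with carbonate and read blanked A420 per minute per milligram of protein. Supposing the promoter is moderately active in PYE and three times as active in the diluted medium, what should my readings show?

Your readings will track LacZ as long as background is small and the reaction stays linear, so it helps to put rough numbers on both. Suppose a moderate promoter gives 300 nmol of product per minute per milligram. With 20 µg of protein for 10 minutes, you would make 60 nmol of o-nitrophenol, giving an A420 of about 0.16 in a stopped volume of 1.7 ml with a 1 cm path. Three times the activity would give about 0.48.

Caulobacter can metabolise lactose, so its own enzymes might cleave some ONPG, perhaps differently in the two media. However, its background is normally small beside a moderately expressed lacZ fusion. A background equal to 5% of the PYE reporter signal would only reduce a threefold ratio to about 2.9, and it would have to equal that signal to reduce it to two. A promoterless strain in each medium would measure this, but I would not expect it to change your answer.

The stronger extract could also outrun the assay. A usual reaction holds roughly 2,500 nmol of ONPG, so making 180 nmol consumes only about 7%. You would reach the photometer's limit before running out of substrate, and stopping below an A420 of about 1 avoids both problems.

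Finally, LacZ is stable, so its level takes time to adjust. Six hours allows roughly two to three doublings, meaning that about 75 to 90% of the protein is new. If induction begins soon after transfer, that gives about 2.5 to 2.8-fold.

You should therefore see clear yellow colour from both extracts, with A420 per minute per milligram close to three times higher in the diluted medium, perhaps slightly less. On my illustrative numbers, that is about 0.8 in PYE against 2.0 to 2.4. Protein normalisation accounts for differences in growth yield and bead lysis.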